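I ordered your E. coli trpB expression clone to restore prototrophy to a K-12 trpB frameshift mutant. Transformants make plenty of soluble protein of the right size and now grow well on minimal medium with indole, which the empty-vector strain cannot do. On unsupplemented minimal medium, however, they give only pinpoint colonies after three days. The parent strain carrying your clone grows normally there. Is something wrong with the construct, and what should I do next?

The construct appears to be working, and your strain is most likely short of TrpA as well. Growth on indole shows that the cloned TrpB is active, since the beta subunit makes tryptophan from indole and serine. On unsupplemented medium, that indole must come from indole-3-glycerol phosphate through TrpA, the alpha subunit.

The trpA gene lies immediately downstream of trpB, and their translation is coupled. A frameshift that stops trpB early can therefore sharply reduce TrpA, both through lost coupling and through premature termination of transcription. A little residual TrpA would explain the pinpoint colonies, while normal growth of the parent argues against toxicity from the clone.

I would supply trpA on a compatible plasmid or, preferably, express trpB and trpA together with their natural overlapping junction intact, which helps balance the subunits. You can amplify the pair as one fragment of about 2 kb from your parent strain. A low-copy vector with little or no induction should be enough.

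To confirm, compare the mutant carrying empty vector, trpB alone, trpA alone and both genes. Plate on minimal glucose with no supplement, with about 10 µg/ml indole and with 20 µg/ml tryptophan. Only the strain given both genes should grow well without supplement within two days at 37 °C. Wash the cells twice in saline first to avoid carrying over tryptophan, and keep the indole plates bagged separately, because indole is volatile and can feed neighbouring cultures.

If both genes together fail, sequence the chromosomal trp operon for another lesion, since indole bypasses every earlier step in the pathway. Growth on anthranilate would place that block at anthranilate synthase. A second mutation in trpA itself would mimic polarity, but the same two-gene plasmid would correct it.

If you only need a prototroph, P1 transduction from the parent with selection on minimal medium is the simplest route. If you need rescue by trpB alone, use an in-frame trpB deletion that retains the end of the gene, where the trpA ribosome binding site lies.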